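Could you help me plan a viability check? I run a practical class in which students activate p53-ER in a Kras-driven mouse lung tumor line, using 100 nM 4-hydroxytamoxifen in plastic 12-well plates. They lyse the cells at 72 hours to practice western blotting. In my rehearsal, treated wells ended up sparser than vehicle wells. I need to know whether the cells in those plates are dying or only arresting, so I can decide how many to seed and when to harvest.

An ordinary monolayer assay will answer this. Growth in 3D matters when the result must describe a tumor, since plastic can hide apoptosis that p53 would cause there. That effect is not seen by every lab, and you would check it by comparing formats before making a tumor claim. Your question concerns the class plates themselves, so measure exactly those.

1. Seed replicate wells at the class density. Replace drug or vehicle daily, and treat some cells without the fusion to check for toxicity.
2. At 48 and 72 hours, add calcein AM and ethidium homodimer without washing, so that detached cells are retained. Score dead cells as a share of all cells, including floaters.
3. Give another set of wells an EdU pulse to measure DNA synthesis.

If EdU falls while death stays at the vehicle level, the sparse wells reflect arrest. Seed more cells or pool wells to get enough protein. If death climbs by 72 hours, harvest earlier. Either way, have the students load equal protein in each lane.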